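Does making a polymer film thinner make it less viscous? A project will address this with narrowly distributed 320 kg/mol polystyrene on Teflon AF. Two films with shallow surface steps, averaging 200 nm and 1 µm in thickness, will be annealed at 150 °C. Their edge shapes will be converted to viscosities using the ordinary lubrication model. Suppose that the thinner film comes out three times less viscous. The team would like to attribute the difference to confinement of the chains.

Step profiles arise as surface tension drives melt from the high side to the low side, through both internal shear and any sliding along the substrate.

**1. Would the threefold difference demonstrate confinement?**

No. Long polystyrene chains slip on Teflon AF, with a slip length b near 350 nm. For shallow steps, the predicted speed-up is 1 + 3b/h₀, where h₀ is the mean thickness. That is about six at 200 nm and two at 1 µm, so slip alone could produce the difference.

**2. What should be added to the experiment?**

Anneal an identical film on uncoated silicon beside each sample, since a lone profile cannot reliably separate slip from viscosity. Fit its height h(x,t) to ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] with b = 0, obtaining v, the surface tension over viscosity. Fix v and the thicknesses, then fit only b on Teflon AF. Check that late profiles collapse against x/t^(1/4).

**3. Which data should settle the original question?**

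The team should compare the two silicon viscosities, and claim a thickness effect only if it appears there.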